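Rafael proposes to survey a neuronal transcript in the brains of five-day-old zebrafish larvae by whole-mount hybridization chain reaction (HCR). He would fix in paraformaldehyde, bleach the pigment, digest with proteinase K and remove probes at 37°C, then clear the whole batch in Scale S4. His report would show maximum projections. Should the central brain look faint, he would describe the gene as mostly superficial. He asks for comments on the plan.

Following the routine and judging projections is normal practice, but it cannot separate low expression from poor interior staining. In small, bleached whole mounts of the planarian Schmidtea mediterranea, piwi1 and slit1 label more brightly and uniformly at depth when DEEP-Clear S1, a depigmenting solution, replaces digestion. In that worm, 23°C probe washes also give some three times the signal, and Scale S4 removes it entirely. Those effects can't be assumed for fish, but if they carry over, Rafael could misplace the expression or lose his batch.

He should first split one bleached clutch between proteinase K and S1 (37°C, 30 minutes), then wash half of each at 23°C and half at 37°C, including larvae without probe. After mounting in glycerol, he should compare individual deep sections at constant settings, taking background from probed tissue known not to express the gene. Scale S4 should touch just one bright larva until it proves harmless.

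He should accept whichever changes lift signal relative to background without harming the larvae, and otherwise stay with his original steps.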